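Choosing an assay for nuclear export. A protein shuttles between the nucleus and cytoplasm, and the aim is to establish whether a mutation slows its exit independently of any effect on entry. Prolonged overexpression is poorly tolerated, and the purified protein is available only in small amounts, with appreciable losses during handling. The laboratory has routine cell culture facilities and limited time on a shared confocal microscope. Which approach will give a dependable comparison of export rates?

I'd use nuclear photoconversion of an inducible Dendra2 fusion, which needs no purified protein.

1. Induce wild type and mutant for about 4 to 6 hours, and choose similarly dim cells.
2. Convert the nucleus at 405 nm and follow red nuclear loss at 37°C, initially every 15 to 30 seconds. Image several cells per field to save microscope time.
3. Compare initial fractional loss, before reimport matters, in about 20 cells per construct across three experiments. Correct for bleaching, and include leptomycin B if export is CRM1 dependent.

If reimport is very fast, use a GFP fusion and bleach the cytoplasm continuously (FLIP). If confocal time runs out, follow nuclear loss from digitonin-permeabilized expressing cells on a widefield, supplying cytosol and energy.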